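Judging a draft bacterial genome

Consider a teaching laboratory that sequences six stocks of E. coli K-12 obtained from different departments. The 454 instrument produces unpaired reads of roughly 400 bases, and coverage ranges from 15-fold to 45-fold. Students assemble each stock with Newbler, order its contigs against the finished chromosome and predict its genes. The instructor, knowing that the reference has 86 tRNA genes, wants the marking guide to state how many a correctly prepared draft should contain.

The guide should specify about 46, with a provisional range of 39–53. A target of 86 assumes that tRNA genes assemble as readily as other genes, but many occupy repeats that a single read cannot cross. Contigs end there, and short fragments may be discarded during ordering.

It is tempting to suppose that each repeat collapses to one copy. In practice, a tandem array that breaks a contig tends to disappear completely, and most tRNAs within rRNA operons disappear too. The appropriate estimate is therefore:

Expected count ≈ reference total − all tRNAs in rRNA operons − all other tRNAs in repetitive arrays about a read long or longer.

These loci occupy little sequence, so a nearly full-length draft can lack half its tRNAs. Depth does not lengthen reads, and the 45-fold stock should have about the same count as the 15-fold stock.

The range is not a validated threshold. The instructor should process several trusted drafts identically, scan only their ordered sequences and recentre on the median. Outliers should be aligned to the reference, with attention to isolated tRNAs missing from unique sequence.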